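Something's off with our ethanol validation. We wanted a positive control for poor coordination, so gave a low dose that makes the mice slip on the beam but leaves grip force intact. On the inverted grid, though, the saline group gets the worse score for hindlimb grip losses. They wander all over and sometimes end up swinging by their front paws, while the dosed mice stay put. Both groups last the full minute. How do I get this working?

Your score is most likely counting normal climbing as failure. Hanging by the front paws can signal good function, probably because only a capable mouse can afford to give up support. Unsteady mice tend to hold on and pause, and with strength intact can still last the minute.

Start by rescoring the existing videos blind. Count hind paw releases with the front paws holding separately, never as errors. Also count and time pauses of about 1 s or more. Ethanol can simply reduce exploration, so check within each group that more releases and less pausing go with fewer beam slips before reading either as coordination.

For errors, count hind paw steps and failed placements, where the paw aims for a wire and misses or slides off. Report failures per step, with steps or distance alongside. Set a minimum beforehand, perhaps 20 steps, and treat mice below it as unscorable on that measure rather than perfect.

If the dosed mice barely step, rescoring won't rescue the error rate. Pilot a slightly lower dose, checking that it still causes beam slips, and test at a fixed time, around 10 minutes after an intraperitoneal injection. A higher dose would probably just add sedation and falls.

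My preference for the next run would be an upright grid or horizontal ladder with the home cage at the far end, so every mouse covers the same distance. Train them for two or three days, film from the side or below, and score foot faults per step. If ethanol impairs that and the beam but none of the inverted grid measures, keep the inverted grid as your strength test.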